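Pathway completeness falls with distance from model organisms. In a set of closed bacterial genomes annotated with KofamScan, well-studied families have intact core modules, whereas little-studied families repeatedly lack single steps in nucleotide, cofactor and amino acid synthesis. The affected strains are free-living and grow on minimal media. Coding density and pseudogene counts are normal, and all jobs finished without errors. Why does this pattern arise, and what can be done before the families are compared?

This is most likely annotation bias. Growth on minimal media shows that the strains make these compounds, provided the media don't supply them, so check for added vitamins before counting cofactor gaps as false.

The main cause is that KOfam profiles and score thresholds are derived from KEGG sequences, which overrepresent well-studied lineages. Distant orthologs can do the same job yet score below the cutoff. Next comes nonorthologous replacement, in which an unrelated enzyme or alternative route performs the step but has no KO or is absent from the module definition. Less often, fusions or missed short genes hide a familiar enzyme, or the KO has too few reference sequences for a threshold, so KofamScan never assigns it.

The quickest way to separate these is to inspect KofamScan's detailed output for each missing KO. A full-length hit just below threshold suggests divergence, particularly if the score-to-threshold ratio declines with distance from reference organisms. No credible hit points toward replacement, once tblastn against the genome has excluded an uncalled gene.

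Rescue divergent orthologs with one rule applied to every genome. For each unannotated protein, collect hits with an e-value of at most 1e-5 and a bit score of at least half the profile's threshold, and assign a KO only if they all name the same one. The anvi-run-kegg-kofams program in anvi'o does this, but set the fraction explicitly and treat it as a starting point. Alternatively, start with hits above roughly 75% of the threshold and 70% profile coverage, again requiring no competing KO. Either way, seek support from eggNOG-mapper or gene neighborhood, since rescued proteins may act on related substrates. Avoid simply lowering all cutoffs, which admits paralogs with other functions. Include known auxotrophs as controls to check that real gaps stay open.

For KOs without a threshold, accepting every hit inflates completeness. Use the stray-KO option in anvi'o, which requires hits to reach the lowest score among the profile's own reference sequences, or mark the modules that depend on them as unassessed.

For persistent gaps, use GapMind for amino acid pathways, build lineage-specific HMMs from confirmed hits, and examine conserved hypothetical genes in the relevant operons with Foldseek. A step missing throughout a prototrophic family is a good lead for a new enzyme, testable by complementing an E. coli mutant.

For the comparison, score steps as confidently assigned, rescued or unresolved, and report both strict and rescued results using phylogenetically aware statistics. Replot completeness against reference distance afterward. If the slope remains, include distance as a covariate or compare pathway presence allowing one missing step, and reserve claims of loss for largely absent pathways.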